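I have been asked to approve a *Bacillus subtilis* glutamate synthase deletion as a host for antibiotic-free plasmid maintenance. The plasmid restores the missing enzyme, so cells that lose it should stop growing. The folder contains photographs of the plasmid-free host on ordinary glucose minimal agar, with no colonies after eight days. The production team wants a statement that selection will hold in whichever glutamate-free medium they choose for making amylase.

My approval depends on whether the host can escape, and these photographs address only one ammonium level. Losing the repressor AnsR can let cells make glutamate through aspartase and aspartate transaminase. That route is inefficient and needs much more ammonium than the native one. An escape mutant could therefore be invisible on ordinary agar yet grow in a nitrogen-rich production medium.

Plating more cells on the same recipe would leave that gap open, so I will change the nitrogen supply first. I need four glucose agars: the ordinary one, one with ammonium sulphate raised to 134 mM, one with 74 mM urea added, and one with both changes. Each plate gets about 10⁷ washed, plasmid-free cells and at least eight days at 37°C. I will restreak early and late colonies on the agar they came from, then test them in the candidate production media.

If they grow there, I cannot promise that the plasmid will be maintained. If nothing appears, my statement will still cover only the concentrations I tested.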